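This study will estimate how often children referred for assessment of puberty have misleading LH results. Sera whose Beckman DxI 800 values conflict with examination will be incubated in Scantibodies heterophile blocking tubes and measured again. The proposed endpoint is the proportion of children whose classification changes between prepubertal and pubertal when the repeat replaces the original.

Measure untreated and treated aliquots on both the DxI and a differently designed platform, such as the Roche Cobas e601, before replacing any value. These tubes falsely raise DxI LH in roughly a quarter of such sera, sometimes tenfold to fortyfold, while Cobas readings barely change. Simple substitution would count new errors as corrections.

Compare the four readings child by child, allowing for the usual method offset, because a pooled test can hide extreme disagreements. Reject blocked values that rise well above the second platform, and count a reclassification only when that platform supports it.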